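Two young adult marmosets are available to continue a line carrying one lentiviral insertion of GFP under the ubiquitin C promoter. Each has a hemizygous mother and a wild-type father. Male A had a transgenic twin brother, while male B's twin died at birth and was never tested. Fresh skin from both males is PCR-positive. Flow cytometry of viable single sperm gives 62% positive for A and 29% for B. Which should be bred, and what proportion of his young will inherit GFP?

Carrier status must be settled before the males are compared. Both are unconfirmed, because one had a transgenic twin and the other an untested twin. Marmosets acquire blood stem cells from their littermates before birth, and descendants of those cells populate the skin. A fresh biopsy can therefore yield a sibling's transgene.

Fluorescent sperm do not settle the matter. A non-carrier can have something like a third of his sperm in the positive gate while their DNA tests negative. The evidence is slight, and the proposed cause, protein deposited by sibling-derived immune cells, is unproven. No percentage can serve as a cutoff, so test each male as follows.

**Prepare fibroblasts.** Culture a skin biopsy, freeze the cells, thaw them and reculture for five days or longer to deplete blood-derived cells. Perform transgene PCR with a host-gene control. Verify the treatment on a female who had a male twin, whose culture should end up free of the Y-linked marker SRY.

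**Test sperm DNA.** Amplify the transgene alongside known positive and negative samples. If the band is weak or disagrees with the fibroblasts, purify the sperm to remove immune cells and repeat.

**Choose the sire.** Use a male positive in both tests. If A is negative in both, expect no transmission despite his higher score. If both males qualify, choose on health, fertility and pedigree. Their scores mainly show how far a single brightness peak has crossed the gate.

**Predict and verify.** With n inherited, unlinked, hemizygous insertions, the expected carrier fraction is 1 − 0.5^n, or one half for either male if confirmed. Mosaic founders fall outside this rule and require test matings. Genotype the young using the same fibroblast treatment, and examine expression separately in the relevant tissue. With this construct, carriers often have dark fibroblasts.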